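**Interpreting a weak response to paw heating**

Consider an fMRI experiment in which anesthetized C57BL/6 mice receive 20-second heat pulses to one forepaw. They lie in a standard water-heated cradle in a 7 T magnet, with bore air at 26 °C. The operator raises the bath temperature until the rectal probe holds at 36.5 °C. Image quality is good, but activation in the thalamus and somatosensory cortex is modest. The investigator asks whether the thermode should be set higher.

The telling detail is that the air is ten degrees below core while only the floor supplies warmth. The whole heat deficit must cross a small area of belly, whose excess over core is roughly that deficit divided by the product of contact area and conductance per unit area. The interface can reach 44–47 °C while the back remains near 35 °C. The cradle may therefore rival the thermode and suppress paw responses through diffuse noxious inhibitory control.

Before strengthening the stimulus, calibrate fine fiber-optic probes in the magnet. At stable core temperature, record separately beneath the mouse over the pipes, at mid-trunk and at the front, then on the back and scalp and in the air. Measure the stimulated paw for comparison.

If contact exceeds about 39 °C, support the mouse on a grid in a chamber with separately heated floor and shell, keeping the air near 36 °C. Confirm that core, back and belly lie within about 0.5 °C of target. This removes a possible confound, although it has not been shown to enlarge fMRI responses.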